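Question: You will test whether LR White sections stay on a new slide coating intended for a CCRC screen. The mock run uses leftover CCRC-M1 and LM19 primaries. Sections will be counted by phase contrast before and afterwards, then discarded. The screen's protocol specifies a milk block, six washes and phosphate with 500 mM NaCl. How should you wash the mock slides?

Model answer: Different binding reagents would share a concentrated additive, and anything so abundant can disturb binding through otherwise slight effects. Indeed, 500 mM NaCl can make LM and JIM labeling faint or inconsistent, probably by weakening attachment to the glycan. When their fluorescence is the measurement, washes and secondary dilution should use 100 mM.

LM19 may well bind poorly here. However, the outcome is a count of sections seen by phase contrast, and a section is equally visible with or without bound antibody. Wash all the slides six times in the usual 500 mM buffer, as the screen will, and report the fraction retained.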